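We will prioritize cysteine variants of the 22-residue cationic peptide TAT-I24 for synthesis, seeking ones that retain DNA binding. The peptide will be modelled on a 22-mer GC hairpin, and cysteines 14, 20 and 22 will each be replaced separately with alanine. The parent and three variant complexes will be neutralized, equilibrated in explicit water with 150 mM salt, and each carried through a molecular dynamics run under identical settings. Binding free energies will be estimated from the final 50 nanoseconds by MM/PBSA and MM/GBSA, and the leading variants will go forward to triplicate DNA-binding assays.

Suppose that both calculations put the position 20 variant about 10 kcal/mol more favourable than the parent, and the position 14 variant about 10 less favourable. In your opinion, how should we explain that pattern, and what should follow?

I picture the peptide settling onto the hairpin. Its arginines and lysines grab phosphates within nanoseconds, while its hydrophobic, cysteine-containing end folds back or rests against the DNA. Some of those contacts can persist for hundreds of nanoseconds or longer, so each complex is likely to stay near whichever arrangement it happened to find. The final 50 nanoseconds capture that arrangement, rather than the range the peptide would explore in solution.

Could the mutations really be worth 10 kcal/mol? Each removes one sulfur atom and leaves the charge unchanged, so I would expect roughly 0–2 kcal/mol. Taken literally, 10 means about a ten-million-fold change in affinity. These methods exaggerate energy scales, but a few salt bridges forming differently by chance can easily shift their scores by 10 or more, so even the ranking is doubtful. Agreement between PBSA and GBSA doesn't reassure me, because both score the same snapshots, and every comparison rests on the same single parent run.

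I also wonder what the real peptide becomes while it waits in aerated buffer. Its three cysteines can form disulfide loops and dimers, and each substitution changes the available pairings. Ordinary dynamics cannot make or break those bonds, so the assay could measure a different species from the one modelled.

I would explain the pattern as most likely sampling noise from one trajectory per complex, and would not build a mechanism around positions 14 and 20. Independent runs of the parent alone, perhaps five to ten from varied starting poses, will probably span a similar range. Since there are only three variants, I would synthesize all three and assay them beside the parent, with the oxidation state controlled and checked by mass spectrometry. With the cationic segment intact, I expect all to retain substantial DNA binding when reduced, and I would not drop the position 14 variant on these numbers.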